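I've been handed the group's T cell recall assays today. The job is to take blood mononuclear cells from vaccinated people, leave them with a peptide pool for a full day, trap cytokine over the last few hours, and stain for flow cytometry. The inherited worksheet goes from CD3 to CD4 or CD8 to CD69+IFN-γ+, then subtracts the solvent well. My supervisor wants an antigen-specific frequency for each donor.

What else could be making IFN-γ after that long? The specific cells release it first, and it can then rouse mucosal-associated invariant T (MAIT), γδ and NK cells until they dominate the positives. I can't subtract them away, because nothing starts that chain in the solvent well. CD69 only tells me that a cell was activated, whatever the cause.

My simplest option is to stop at roughly eight hours. If I'm stuck with 24, I need a new worksheet. Live CD3+ singlets will take care of NK cells. Next I'll drop TCRγδ+ events and the Vα7.2+CD161-high MAIT population, which would otherwise mostly pass as ordinary CD8 cells. The surviving CD4 and CD8 cells become my denominators for IFN-γ, and I'll treat the solvent well identically before subtracting.

I should also make sure the MAIT population stays about the same size after stimulation, in case its markers fade. The evidence I know of concerns spike peptides, so I'll try both durations on a few donors with our pool and backgate the producers.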